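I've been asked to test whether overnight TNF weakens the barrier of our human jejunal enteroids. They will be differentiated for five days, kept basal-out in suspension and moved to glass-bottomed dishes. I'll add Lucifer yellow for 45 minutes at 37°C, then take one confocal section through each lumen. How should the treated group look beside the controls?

I would be inferring passage across a wall from how much sits behind it at one moment. Any such amount depends on departures as well as arrivals. Mice with poorly migrating macrophages can have normal numbers in the inflamed abdomen, possibly because the cells are slow both to come and to go.

What governs coming and going here? Loose junctions admit dye, but also let it escape. And there can be a second entrance: differentiated basal-out enteroids can transport Lucifer yellow inward, probably through BCRP, an efflux pump facing the lumen. Tight junctions then trap it. My controls may therefore be bright within half an hour, and damaged enteroids dimmer. I could end up reporting that TNF tightens the barrier.

Labs differ on this accumulation, so I'll first run a loading time course on untreated cultures. If they fill, I'll measure retention. I'll preload with 100 µM dye at 37°C, starting with 30 minutes, then follow about 40 enteroids per group for 90 minutes in calcium-containing medium, recording lumen-to-bath intensity. Finally, I'll add EDTA in excess of the divalent cations and image 30 minutes later. I'll count as intact those that load, hold steady and then dim sharply.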